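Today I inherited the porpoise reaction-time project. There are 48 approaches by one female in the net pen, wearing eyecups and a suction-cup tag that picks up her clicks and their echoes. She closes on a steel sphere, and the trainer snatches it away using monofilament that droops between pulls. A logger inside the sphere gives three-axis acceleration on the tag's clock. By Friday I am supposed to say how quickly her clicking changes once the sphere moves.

Each record comes from a chain of events: the droop straightens, the sphere turns its attachment toward the trainer, and finally it travels. The logger feels everything, but a turning sphere returns nearly the same echo. Starting at the logger's onset could add roughly 100 ms, as much as the reaction itself. Integrating won't rescue me, because tilt leaks gravity into the signal.

So I need her view. I'll stack the envelopes of the 100–250 kHz audio, click by click, into an echogram. Wherever the sphere outruns her, its trace makes a sharp V, and that apex is my zero. I'll exclude the other approaches.

Next I'll calculate the share of click-interval changes that are increases, per 50 ms bin, for 500 ms either side. Transferring buzz-start-to-apex delays between 1,000 random trial pairs gives chance, and the first bin after zero to beat it gives latency.

The logger supplies pull strength, as RMS over 500 ms from its first transient, with gravity removed. I am only inferring that she misses the early motion, so I'll measure our logger's lead and check that echo level and slope hold steady throughout it.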